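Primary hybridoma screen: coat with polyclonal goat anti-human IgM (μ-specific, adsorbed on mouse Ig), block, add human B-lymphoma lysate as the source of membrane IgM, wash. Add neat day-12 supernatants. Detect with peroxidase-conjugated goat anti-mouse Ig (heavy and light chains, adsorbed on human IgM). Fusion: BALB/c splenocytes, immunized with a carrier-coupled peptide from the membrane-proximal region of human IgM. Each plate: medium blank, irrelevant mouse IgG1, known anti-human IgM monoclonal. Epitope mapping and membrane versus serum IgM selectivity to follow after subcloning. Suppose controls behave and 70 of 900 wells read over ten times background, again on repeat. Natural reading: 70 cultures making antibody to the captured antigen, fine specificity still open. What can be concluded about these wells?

If these 70 cultures recognize captured human IgM, I expect strong, repeatable signals with well-behaved controls. But the conjugate reports any mouse immunoglobulin left in the well, so what else could give that picture?

Random noise shouldn't recur in the same wells. Conjugate binding to the coat or human IgM, or peroxidase activity from the lysate, would raise the medium blank. General retention of mouse IgG would raise the irrelevant IgG1. I can set those aside.

Mouse IgM is harder. A splenic fusion can yield many IgM secretors, and my conjugate will see them through their light chains. Could spare anti-μ sites capture them directly? Adsorption on mouse Ig argues against that, provided the adsorbent included enough IgM. But adsorption only removes goat antibodies that recognize mouse Ig. It does nothing about mouse antibodies that themselves bind goat Ig, blocker or plastic. Polyreactive IgM in neat supernatant could do exactly that, strongly and repeatably, and about 8% of wells is not too many to explain this way.

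Would any control notice? The blank contains no mouse antibody, the IgG1 speaks for one clone, and the positive shows only that antigen was captured. All three would look the same either way. Real binders should lose their signal when lysate is omitted, whereas these impostors should keep it, and that comparison is missing. Later mapping would expose them, but only after the labor of subcloning.

So I can conclude that 70 cultures make mouse immunoglobulin retained somewhere in this sandwich, with an unknown fraction recognizing the captured antigen. Before subcloning, I'll retest all 70 on coated, blocked wells with and without lysate, and advance those whose signal clearly depends on lysate.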